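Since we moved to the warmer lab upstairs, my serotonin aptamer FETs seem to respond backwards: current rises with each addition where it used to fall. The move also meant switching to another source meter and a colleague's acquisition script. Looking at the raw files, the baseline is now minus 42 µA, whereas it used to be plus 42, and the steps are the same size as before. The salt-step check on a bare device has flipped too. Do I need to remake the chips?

No, keep the chips. This is almost certainly a sign reversal from the new source meter, its wiring or the script. A fall from +42 to +40 µA becomes a rise from −42 to −40 µA when the sign is inverted, so the current's magnitude still drops with serotonin. The bare device flipping too shows that the aptamer isn't responsible, and a warmer room wouldn't produce an exact mirror image.

To find the cause, replace the chip with a 10 kΩ resistor and command +100 mV, which should read +10 µA. Check the voltage across it with a multimeter too. If the drain lead really is positive but the file says −10 µA, the script is inverting the value or recording current at the source terminal. If the drain lead is negative, the HI and LO leads are swapped or the script is setting a negative bias.

If only the reporting differs, multiply the affected currents by −1 and keep the data. If the bias was actually reversed, restore it, confirm that the gate is referenced to the source, and compare a transfer curve with an old one before pooling results.

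Run one fresh calibration upstairs, since temperature can shift affinity a little, and save the wiring and bias settings with each file.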